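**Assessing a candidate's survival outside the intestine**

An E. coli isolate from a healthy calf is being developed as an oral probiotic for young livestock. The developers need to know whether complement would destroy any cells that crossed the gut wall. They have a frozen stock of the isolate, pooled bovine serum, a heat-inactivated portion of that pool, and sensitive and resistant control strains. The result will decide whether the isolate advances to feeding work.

Most people would first test an overnight LB culture. That alone can overstate safety, because a strain killed after growth in LB may multiply in serum after growth in minimal medium. Grow the isolate and controls in both LB and M9 with 0.4% glucose, wash them, and expose them promptly to normal and inactivated serum. Divide counts at one and three hours by starting counts, and judge safety on the highest survival in normal serum. Limited mouse evidence suggests that gut cells resemble minimal-medium cultures, so confirm with uncultured fecal bacteria from colonized animals where possible.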